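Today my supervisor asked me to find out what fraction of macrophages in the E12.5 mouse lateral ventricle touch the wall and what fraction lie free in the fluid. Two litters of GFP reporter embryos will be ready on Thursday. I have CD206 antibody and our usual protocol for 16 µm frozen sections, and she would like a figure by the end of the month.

Frozen sections would manufacture floaters, because attached macrophages break loose even on a slide. I need something holding them during staining. I'll surround the unopened brain with agarose, take 500 µm vibratome slices, and, crucially, drop fresh agarose over each one before washing. After setting the gel under a temporary coverslip, I'll stain through it, adding ZO-1 to mark the wall, and score contact in confocal stacks away from the cuts. Validation is thin, especially at this age, so I'll confirm that GFP cells keep their positions through staining.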